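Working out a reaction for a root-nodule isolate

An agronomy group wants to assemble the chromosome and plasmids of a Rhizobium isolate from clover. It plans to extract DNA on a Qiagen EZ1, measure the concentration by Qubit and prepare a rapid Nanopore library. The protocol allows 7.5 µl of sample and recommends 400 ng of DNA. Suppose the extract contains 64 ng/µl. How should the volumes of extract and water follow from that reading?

1. Reads come from DNA that a transposase has cut and tagged. The enzyme is exposed to everything in the sample, while the Qubit reports only DNA.

2. Let c be the concentration in ng/µl and v the eluate volume in µl. The DNA mass is c × v, and the fraction of the sample that is eluate is v/7.5. Increasing v raises both.

3. The usual calculation considers mass alone and gives v = 400/64 = 6.25 µl. However, more than 2 µl of EZ1 eluate inhibits rapid library preparation from bacterial DNA. This bound is drawn from bench experience rather than a documented comparison.

4. Sodium azide in the buffer is one possible cause, and carried-over salt or ethanol is another. Dilution lowers all of them, whereas changing the elution liquid alone might not help. We therefore set v = 2, leaving 7.5 − 2 = 5.5 µl for water.

5. The mass is now 2c, and we need to know whether that is enough. About 125 ng of unpurified DNA can close a chromosome in one Salmonella strain with SQK-RBK004 and R9.4.1 flow cells. For Rhizobium, adopt this as a starting value. It corresponds to c = 125/2, or about 63 ng/µl.

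6. When 2c is well below 125 ng, the input is untested and adding eluate brings back the inhibition. The liquid must then be replaced. Add 1× AMPure beads, flick to mix, wash as directed, air-dry for up to 20 minutes and elute in 20 µl of water. Requantify, and use up to 400 ng in 7.5 µl.

7. Here 2c = 128 ng, which meets the starting value. The group should leave the extract unpurified and prepare its library from 2 µl of eluate and 5.5 µl of water.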